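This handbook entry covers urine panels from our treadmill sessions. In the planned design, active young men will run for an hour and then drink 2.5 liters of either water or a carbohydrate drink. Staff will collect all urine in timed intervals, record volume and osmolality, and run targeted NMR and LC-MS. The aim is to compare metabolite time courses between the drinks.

1. Leave concentrations undivided until they have been checked. A constant divided by osmolality rises fourfold when osmolality falls to a quarter, creating false time courses and drink effects.

2. Tabulate osmolality by drink and interval. Comparisons with matching values escape this bias, and only measurement tells you which they are.

3. Run water blanks and serial dilutions of a urine pool covering the full sample range. Concentration divided by osmolality should hold steady, since only the water content changes.

4. Examine the smallest peaks in the real samples. At this intake, around one analyte in three can become unreliable. The likeliest reason is that signals sink toward background, but failures that persist in concentrated urine should turn your attention to interference or overlap.

5. Graph raw concentration against osmolality on log axes, pooled and separately for each interval and drink. This is the central check: a slope of about one justifies division, and a tight, level band calls for investigation. Volatility during preparation is one candidate for such bands, though a similar signal in the blanks would point toward background or contamination.

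6. Begin by trying exclusion of analytes that are unreliable across dilute samples, or that span little range and show no dependence on osmolality. Change your mind about a flat analyte if it dilutes properly in step 3 and its raw levels and excretion support a real rise, because such a rise can cancel dilution.

7. If just a few values miss the quantification limit, such as 10:1 signal-to-noise for LC-MS, you may leave them as measured. Do not divide a constant fill-in value, which would recreate the artifact.

8. Multiply concentration by urine volume and compare drinks at corresponding intervals. Expect fewer significant differences, without treating the missing ones as disproved.

9. Divide the analytes that pass, and report them together with their excretion and the exclusion list.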